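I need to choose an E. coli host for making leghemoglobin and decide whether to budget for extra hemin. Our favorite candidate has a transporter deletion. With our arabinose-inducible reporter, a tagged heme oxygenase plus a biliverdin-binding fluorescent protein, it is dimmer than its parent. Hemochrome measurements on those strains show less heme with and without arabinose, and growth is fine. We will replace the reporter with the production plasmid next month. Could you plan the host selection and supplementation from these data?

A quick decision would label the candidate heme poor and either reject it or pay to supplement it, when it might hold more heme than its parent once the reporter is gone. All your numbers come from cells encoding a heme-consuming enzyme that your production strain will lack. That includes the uninduced cells, where leaky expression may affect the two hosts differently. Neither good growth nor hemochrome agreement rules this out.

1. Make empty-vector versions of both hosts. This matters most, because no correction factor can recover their heme levels from your present data.
2. Grow each host with empty vector, uninduced reporter and induced reporter. Use the intended production medium, with equal heme supply and matched harvest time. Repeat the full set from independent colonies on several days.
3. Wash the cells, measure heme chemically and normalize to biomass.
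4. Calculate R = candidate/parent for each condition. Base the provisional host ranking on the empty-vector R.
5. For each day and each reporter condition, calculate ln(R with reporter) − ln(R with empty vector). Put a t-based confidence interval around the mean. If it clearly excludes zero, the host difference depends on the construct.
6. Blot uninduced samples for the oxygenase tag. A band demonstrates leakage without proving that it caused any discrepancy.
7. Measure the empty-vector samples by porphyrin fluorescence as well as pyridine hemochrome. Subtract an unheated blank so that existing protoporphyrin is not counted as heme. If the assays still disagree, leave the ranking open.
8. Test the hosts at small scale with the production plasmid, with and without hemin, and choose by yield of heme-loaded leghemoglobin. The globin makes its own demand on the heme pool.

Your original ranking may survive, since evidence for outright reversal is narrow. Hold the bulk hemin order until these measurements are in.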